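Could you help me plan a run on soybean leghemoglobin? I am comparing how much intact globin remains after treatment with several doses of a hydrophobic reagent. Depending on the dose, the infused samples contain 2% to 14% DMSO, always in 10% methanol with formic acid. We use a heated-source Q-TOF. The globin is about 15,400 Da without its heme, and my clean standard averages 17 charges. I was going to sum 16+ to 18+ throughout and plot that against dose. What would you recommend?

A quick plot of those peaks could show protein disappearing with dose when it has only moved to lower charge. Up to about 3%, DMSO usually changes little, but near 15% it can remove two or three charges despite acid unfolding. Its low volatility is no assurance of higher charge. Other labs' findings are mixed, so establish the behaviour on your own instrument as follows.

1. Estimate the shift. For your highest doses, 17 × 0.85–0.9 gives a centre near 15+.

2. Infuse untreated globin in the exact sample solvent, using your final source settings, and record the whole envelope. This matched control matters most.

3. Cover your DMSO range. Merge a constant protein flow with a DMSO stream and a diluent stream, changing their ratio while holding total flow, methanol and acid constant. About forty one-second steps can suffice. Correct the concentrations for dilution and transit delay, and flush between runs because DMSO lingers in tubing.

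4. At each concentration, calculate average charge as Σ(zI)/ΣI, where I is the intensity at charge z. Choose the three adjacent states with the greatest summed intensity, since the mean and the tallest peak need not coincide.

5. Convert with m/z = M/z + 1.007. Use the heme-free average mass, because acid releases the heme. If 14+ to 16+ wins, your rounded mass gives 1101.0, 1027.7 and 963.5. Substitute the exact average mass for the real run.

6. Confirm that each selection includes the tallest peak and that sliding it one charge up or down does not raise the sum.

7. Rerun the DMSO-free standard. If its envelope has not returned to its original position, flush again.

Finally, express each dose relative to untreated globin at the same DMSO concentration, using the same windows for both. If you can, bring all samples to 14% DMSO so that one selection serves them all.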